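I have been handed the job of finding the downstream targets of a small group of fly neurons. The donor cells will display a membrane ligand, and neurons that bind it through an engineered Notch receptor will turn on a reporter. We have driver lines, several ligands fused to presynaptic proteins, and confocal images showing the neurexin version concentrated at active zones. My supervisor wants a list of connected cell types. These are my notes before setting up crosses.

A hasty list would include neurons that merely touch the donors. Neurexin fusions can look properly presynaptic and still label non-partners, probably because residual ligand triggers receptors outside synapses. Syntaxin, Dpr10 and DIP-gamma fusions share the problem. I cannot simply discard ligands that stain axons, either, since syndecan appears there and can still trace selectively. I need to choose by watching which cells respond.

First, I will obtain two better candidates, with the ligand's extracellular domain placed after the transmembrane segment of neuronal synaptobrevin or at the amino terminus of syndecan. My receptor will carry neuroligin's intracellular domain for postsynaptic targeting.

Second, I need tissue where a wrong answer is recognizable. I will express each ligand in one olfactory receptor neuron class and put the receptor in projection neurons across many glomeruli. Leaving out local interneurons and using a membrane-bound reporter will let me follow dendrites.

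Third comes the deciding measurement. I will count labeled uniglomerular neurons with dendrites outside the donor glomerulus, and reject any ligand that exceeds the background in flies without the driver. Multiglomerular cells get their own column.

Fourth, I will compare correct labeling with known cell counts. If expected cells are missing, I will stain for tagged receptor before interpreting their absence.

Fifth, I will try one and two ligand copies. More ligand can reveal missed partners, but each dose must pass the specificity test.

Finally, I will run both ligands, if they pass, in our circuit and report the fraction of hemispheres showing each target. I will watch for syndecan accumulating in cell bodies and labeling the donors themselves.

The evidence covers only a few glomeruli and particular overexpressed constructs, and other labs report mixed results, so I must also check known non-partners in our circuit. New targets remain candidates pending electron microscopy or paired recordings.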